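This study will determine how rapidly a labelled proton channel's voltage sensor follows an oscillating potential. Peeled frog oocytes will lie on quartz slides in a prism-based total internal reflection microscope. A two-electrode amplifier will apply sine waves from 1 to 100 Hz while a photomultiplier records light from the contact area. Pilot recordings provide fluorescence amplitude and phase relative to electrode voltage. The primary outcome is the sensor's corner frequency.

Membrane sealed against quartz charges through a large resistance, creating its own corner frequency. We will therefore analyse only oocytes resting on a hydrated, conductive cushion thin enough for evanescent illumination. Albumin reduces sticking but leaves too little saline underneath.

Clean slides will receive 750 kDa polyethylenimine, about 8.6 mg/mL in saline, for 30 minutes, followed by thorough saline rinsing. This polymer cushions despite its positive charge. Because its performance on quartz is unverified, we will measure underside charging with di-8-ANEPPS and accept only sensor corner frequencies severalfold below the dye's.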